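Large fat droplets crowd the gut of a fly larva six hours after the trafficking protein dynamin is blocked, because fat export is impaired. By the next day they have dwindled, possibly because uptake fails too. A late dissection gives little hint of the accumulation.

The insecticide lotilaner also changes its effect with time. Arriving at a fly receptor alongside a little of the transmitter GABA, it enlarges the first current, although it inhibits later ones. The mechanisms differ, but in both cases the first response gives way to something quite unlike it.

Consider a worked case.

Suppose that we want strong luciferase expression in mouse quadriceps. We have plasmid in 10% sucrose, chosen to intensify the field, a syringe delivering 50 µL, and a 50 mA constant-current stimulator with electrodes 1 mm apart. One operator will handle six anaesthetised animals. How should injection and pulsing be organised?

We too depend on the first response to an intervention, and such responses may be erased as a system adjusts. Injection corresponds to blocking dynamin or adding the drug, lowered conductance to the droplets or enlarged current, and pulsing to the moment of observation. Late pulses would make sucrose seem useless.

The speed of recovery has to be known from muscle itself. About 40% of the conductance drop is lost in a minute, along with half the expression, and none remains at five minutes. Ion entry and fluid dispersal are probably responsible. The operator should therefore mount the electrodes on the needle, measure baseline conductance, and arm the stimulator beforehand, allowing about twice the baseline voltage. Each muscle is then injected and pulsed immediately, with the electrodes centred in the bolus.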